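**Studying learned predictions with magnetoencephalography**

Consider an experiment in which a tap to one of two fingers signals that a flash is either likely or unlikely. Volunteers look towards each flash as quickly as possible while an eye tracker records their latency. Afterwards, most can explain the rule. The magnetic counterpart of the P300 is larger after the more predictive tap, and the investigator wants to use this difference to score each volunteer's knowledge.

That score may understate knowledge, because informed volunteers prepare on only some trials, and the enhancement can follow that preparation. Two comparisons are needed within each informed volunteer. First, pair likely-flash and unlikely-flash trials with eye movement latencies within 5, 10 and then 15 ms, and average the amplitude differences. Second, among likely-flash trials, subtract the slowest third's amplitude from the fastest third's. If matching removes the enhancement and speed recreates it, infer cue use and test knowledge separately. EEG findings are mixed, so check both outcomes with your own instrument.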